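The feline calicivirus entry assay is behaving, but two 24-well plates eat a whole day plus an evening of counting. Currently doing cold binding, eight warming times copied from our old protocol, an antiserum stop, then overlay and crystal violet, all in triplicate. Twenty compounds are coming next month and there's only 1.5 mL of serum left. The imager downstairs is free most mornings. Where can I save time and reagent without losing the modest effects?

I'd move to a 96-well focus assay and screen at fewer times, keeping the triplicates to protect modest effects.

1. Immunostain capsid at about 6 to 8 hours, before spread, and count automatically on the imager, aiming for a few hundred positive cells per well. Nuclear counts flag toxicity.
2. Titrate the serum on cold-bound virus and use twice the lowest fully blocking concentration. At 50 µL and 1:100, 1,000 wells need only 0.5 mL.
3. Run one vehicle-only curve in the new format, sampling early and late, since changing the serum dilution or exposure can shift escape times. From it, choose zero, roughly half-maximal escape and the plateau. The midpoint is most sensitive to delays.
4. Include vehicle on every plate and no-serum wells for each compound.

Validate once against plaques, then reserve full curves for hits on independent days. Without a staining antibody, image your crystal violet plates and count in Fiji.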